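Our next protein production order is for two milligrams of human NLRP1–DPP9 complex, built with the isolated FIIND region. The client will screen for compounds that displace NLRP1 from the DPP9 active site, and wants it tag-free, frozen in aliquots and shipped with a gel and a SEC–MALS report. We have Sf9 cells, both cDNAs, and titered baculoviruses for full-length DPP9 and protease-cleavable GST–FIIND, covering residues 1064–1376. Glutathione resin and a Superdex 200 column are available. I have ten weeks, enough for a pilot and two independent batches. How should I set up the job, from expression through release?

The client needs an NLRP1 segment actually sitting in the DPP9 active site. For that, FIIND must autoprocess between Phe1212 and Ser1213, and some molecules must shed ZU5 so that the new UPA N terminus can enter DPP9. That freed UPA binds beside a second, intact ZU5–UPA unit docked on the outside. That makes three components, so does each have a dependable source? My viruses cover two. Cutting a peptide bond need not separate a folded domain, and isolated FIIND may never undergo the degradation that normally frees UPA. Ten weeks allows another virus, so I'll first make SUMO fused directly to residues 1213–1376, letting Sf9 proteases uncover the native serine.

The next part rests on a small amount of experimental evidence, and reasoning wouldn't supply it. FIIND alone tends to release little UPA, yet it pulls down and coelutes with DPP9 before dissociating in SEC–MALS to leave roughly 200 kDa. With extra UPA, a species near 250–265 kDa usually appears. Not every laboratory finds the same, so I'll check in week four by running SEC–MALS on pilots with and without SUMO–UPA.

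I'll then make both batches by triple infection, glutathione capture, tag cleavage and Superdex 200. Frozen aliquots will ship with their gel and report once a thawed sample shows the heavier species.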